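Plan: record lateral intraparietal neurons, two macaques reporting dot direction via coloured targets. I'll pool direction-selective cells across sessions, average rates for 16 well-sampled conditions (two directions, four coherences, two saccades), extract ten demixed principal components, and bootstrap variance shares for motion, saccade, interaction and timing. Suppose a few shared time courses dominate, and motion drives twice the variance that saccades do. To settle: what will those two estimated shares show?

The signal first passes through cell selection. Keeping direction-selective neurons favours motion variance, so the shares describe that population and cannot be extended to all of LIP, but this does not distort the ratio within it. Averaging and pooling across sessions then discard trial-to-trial covariation while preserving the condition means that the analysis needs.

Next, the variance is divided among factors. Motion could be confused with saccade if the two always went together, but coloured targets separate them, and all 16 combinations are well sampled. Residual noise falls more heavily on motion if that term includes coherence, giving it seven degrees of freedom against one for saccade. With well-estimated means, that noise is small and mostly lies outside the leading components.

Finally, keeping ten components could leave behind more of one signal than the other. That would matter if either were spread over many weak dimensions, but a few shared time courses dominate here, so little should be lost.

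The estimated motion share should therefore be about twice the saccade share, with bootstrap ratios clustering near two. The absolute percentages depend on timing and interaction: if those took 55% together, motion would show about 30% and saccade about 15%.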